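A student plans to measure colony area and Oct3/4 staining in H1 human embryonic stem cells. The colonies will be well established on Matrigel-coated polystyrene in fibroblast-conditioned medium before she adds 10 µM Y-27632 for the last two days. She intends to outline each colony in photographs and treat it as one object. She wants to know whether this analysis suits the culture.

**Question 1. Under what conditions would an analysis based on colonies be unsuitable for H1 cells receiving this inhibitor?**

It would be unsuitable if dissociated cells were seeded sparsely, at around 10,000 cells/cm², on untreated polystyrene in conditioned medium with continuous 10 µM Y-27632. There they attach and self-renew mainly as individuals, leaving few colonies to outline. Relaxed cell-cell junctions may be part of the reason.

**Question 2. Which fact settles the matter for this student?**

Her colonies are established on Matrigel. On that surface, 10 µM Y-27632 does not visibly loosen their contacts, and they persist. A dose of 20 µM does loosen them, but she will be using half that. Sharing a medium and an inhibitor with the dispersed culture does not give her the same outcome.

**Question 3. How should she proceed?**

She should expect ordinary colonies and has no need to change the surface or track single cells. She should add the planned 10 µM, photograph the wells, outline the colonies, and report area and Oct3/4 staining for each one.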